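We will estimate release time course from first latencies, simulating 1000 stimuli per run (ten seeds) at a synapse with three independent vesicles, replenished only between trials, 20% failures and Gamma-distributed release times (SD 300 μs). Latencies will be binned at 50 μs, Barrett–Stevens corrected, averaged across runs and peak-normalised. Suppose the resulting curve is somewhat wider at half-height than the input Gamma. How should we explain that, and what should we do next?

We should attribute the modest widening to the Barrett–Stevens correction being mismatched to a three-vesicle pool, and reanalyse the same latencies with a binomial correction.

Barrett–Stevens divides the first-latency density by the fraction of trials that have not yet released. This recovers the release rate if release is Poisson, with earlier events having no effect on later ones. In our simulation, however, each release removes one of only three vesicles. Trials that are still silent retain all three, so their release rate overstates the average across all trials, increasingly so with time.

The effect is large enough to see. With 20% failures, the release probability per vesicle satisfies (1 − p)³ = 0.2, giving p of about 0.42. The corrected curve is the true curve multiplied by 1/(1 − pF(t)), where F is the cumulative Gamma distribution. That factor rises from 1 at onset to about 1.7 in the tail, lifting the falling phase and broadening the peak. Neither peak normalisation nor averaging seeds removes this time-dependent bias. Binning at 50 μs adds negligible width against an SD of 300 μs.

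We will therefore calculate cumulative release as 3[1 − S(t)^(1/3)], where S(t) is the fraction of all trials, including failures, with no release by time t. Differences between successive bins give the release time course, which should match the input Gamma within sampling error.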